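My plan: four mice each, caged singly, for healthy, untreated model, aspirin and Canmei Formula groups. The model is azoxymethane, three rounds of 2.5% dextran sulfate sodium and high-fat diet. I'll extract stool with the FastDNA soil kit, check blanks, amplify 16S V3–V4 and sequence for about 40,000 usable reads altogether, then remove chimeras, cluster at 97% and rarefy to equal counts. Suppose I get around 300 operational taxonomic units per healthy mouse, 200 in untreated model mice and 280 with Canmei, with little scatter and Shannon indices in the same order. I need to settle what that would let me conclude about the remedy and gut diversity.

The 40,000 reads are shared among sixteen mice, so each gets about 2,500, and fewer after rarefying to the smallest sample. That is shallow for stool: a taxon at 0.01% abundance will usually be missed, and 300 units will underestimate a healthy mouse's total richness.

Could that create the group differences? Every mouse is sampled to the same depth, and sampling noise is far too small to produce consistent gaps of 80 to 100 units. The Shannon index also depends mainly on commoner taxa, which this depth captures reasonably well, and it gives the same order. Deeper sequencing would raise the counts and might change the gaps, but is unlikely to overturn the diversity ranking.

I could conclude that the model lowers faecal bacterial diversity and that Canmei-treated mice retain much of it, with observed richness close to healthy at this depth. Single housing makes each mouse an independent replicate. I'll report individual values and the rarefaction depth. Whether the same taxa are preserved, or contribute to tumour protection, is a separate question.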